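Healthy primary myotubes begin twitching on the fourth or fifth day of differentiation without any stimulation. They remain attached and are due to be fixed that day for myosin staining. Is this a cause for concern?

No, spontaneous twitching on day four or five is normal for healthy primary myotubes. It means they have assembled working sarcomeres and become electrically excitable, so go ahead and fix them as planned.

The only practical risk is that contracting myotubes can peel off, especially during washes. Handle the plate gently, pipette against the wall, and avoid vacuum aspiration or letting the wells dry. If you want a record of the twitching, take a short video first.

Rinse once with warm PBS containing calcium and magnesium, then fix in 4% paraformaldehyde for 10 to 15 minutes at room temperature. If any edges are lifting, skip the rinse and add an equal volume of 8% paraformaldehyde directly to the medium. Permeabilise in 0.1 to 0.3% Triton X-100 for 10 minutes, block and stain as usual. MF20 works well for total sarcomeric myosin, and you may see striations at high magnification.

For future cultures that need to run longer, a Matrigel overlay or a softer substrate helps keep contracting myotubes attached. Today's cells need nothing extra.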